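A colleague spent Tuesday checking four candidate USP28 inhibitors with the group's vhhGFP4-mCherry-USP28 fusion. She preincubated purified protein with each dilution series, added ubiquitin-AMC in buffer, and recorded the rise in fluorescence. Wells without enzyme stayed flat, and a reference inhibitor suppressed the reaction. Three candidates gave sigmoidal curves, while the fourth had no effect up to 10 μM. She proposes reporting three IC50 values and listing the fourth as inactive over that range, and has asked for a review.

Her reading is sound. This fusion would deserve suspicion in cells carrying a degradable GFP reporter, where tight nanobody binding can prevent degradation without catalysis and conceal inhibition. There, a weakening mutation such as R35Q would be appropriate. Her substrate, however, is ubiquitin-AMC in buffer. The nanobody has no GFP to hold, and fluorescence rises because the enzyme releases the dye. She can keep the construct as it is.

She should finish the usual analysis by taking initial slopes, subtracting the enzyme-free slope, and dividing by the similarly corrected vehicle slope. Fitting those fractions against log concentration with a four-parameter logistic curve gives the three IC50 values. A routine check of the compounds against free AMC will reveal any optical interference.

The fourth candidate should be listed as having an IC50 above 10 μM, with the enzyme concentration, substrate concentration and preincubation time stated. All four results should be labeled biochemical, since potency and rank order may change in cells. With those details included, the report can go out.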